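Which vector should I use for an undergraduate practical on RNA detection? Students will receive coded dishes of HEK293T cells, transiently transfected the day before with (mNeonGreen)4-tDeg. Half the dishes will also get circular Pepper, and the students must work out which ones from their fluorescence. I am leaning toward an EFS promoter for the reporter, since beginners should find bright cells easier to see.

Use UbC. With EFS, transiently transfected HEK293T cells glow brightly whether or not they receive Pepper, because the degron does not keep unbound reporter dark at that expression level. Your students would be trying to spot a difference of only about twofold between green dishes. UbC leaves reporter-only cells nearly dark, and Pepper brightens them roughly tenfold.

Swap UbC for miniCMV in Addgene #129402 using MluI/HindIII, and use that reporter in every dish. Give each bench a labeled no-Pepper dish, and have students compare their unknowns with it at one fixed exposure.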